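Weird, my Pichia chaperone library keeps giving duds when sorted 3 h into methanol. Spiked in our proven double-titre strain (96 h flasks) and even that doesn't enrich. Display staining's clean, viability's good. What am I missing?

You're most likely sorting too early. At 3 h, cells are still adapting to methanol and AOX1 expression is ramping up, so brightness mostly reports who induced first. Chaperones tend to help once folding becomes limiting, and your strain's advantage at 96 h may not exist yet.

To check, induce the proven strain and its parent separately, both carrying the same display construct. Measure surface signal and supernatant titre per OD at 3, 12, 24, 48, 72 and 96 h, ideally with non-displaying versions alongside for titre. The pattern separates three causes:

1. If both readouts diverge only later, it's timing. Sort at the earliest clear separation, probably 24 to 48 h. Match your flask conditions, including roughly 0.5 to 1% methanol daily, and let the glycerol run out before induction.

2. If titre per OD diverges but staining never does, display isn't reporting secretion. The surface may saturate, or the anchored fusion may have a different bottleneck. Titrate the antibody and try a weaker display cassette. You can also block existing surface tag with unlabelled antibody and stain what arrives over the next hour or two, which measures current export. If titre per OD doesn't diverge either, your control may simply win on biomass or product stability, which display won't detect.

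3. If the strains separate alone but the spike still fails, look at gating and recovery. A plain brightest-cell gate favours large cells and clumps, so gate singlets and select on signal relative to size. Count the marked strain immediately after sorting and again after regrowth to see whether it gets outgrown.

Before rerunning the library, spike at 1%, collect the top 1 to 2%, and look for at least severalfold enrichment. Then restart from the unsorted stock, because the early sorts may have discarded your winners. If no time point works, screen supernatants from deep-well cultures at 72 to 96 h, which is very manageable for a few hundred chaperone constructs.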